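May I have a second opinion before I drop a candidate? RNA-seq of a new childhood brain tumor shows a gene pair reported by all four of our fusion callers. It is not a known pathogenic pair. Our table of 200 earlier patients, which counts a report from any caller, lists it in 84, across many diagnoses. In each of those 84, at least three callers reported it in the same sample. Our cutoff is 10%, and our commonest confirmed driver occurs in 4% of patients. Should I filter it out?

Yes, filter it out as recurrent background. A table that counts any report can mislead when one noisy caller supplies most of the past detections, making a real fusion look common. Here, every one of the 84 earlier detections had at least three callers behind it. Counting only patients with caller agreement therefore gives the same frequency, 84 of 200, or 42%. That is far above both your cutoff and your commonest driver. Agreement in the new tumor is just what this background event usually produces, so apply your normal rule and move on.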